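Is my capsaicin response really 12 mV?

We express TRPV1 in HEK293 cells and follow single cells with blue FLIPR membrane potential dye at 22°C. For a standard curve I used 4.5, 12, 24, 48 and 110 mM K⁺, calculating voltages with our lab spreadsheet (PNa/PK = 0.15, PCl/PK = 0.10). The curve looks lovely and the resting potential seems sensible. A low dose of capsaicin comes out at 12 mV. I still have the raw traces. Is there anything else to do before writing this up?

Putting stock permeabilities into the Goldman-Hodgkin-Katz equation, as your spreadsheet appears to, is common practice, but it can make responses look far too small. Too much Na⁺ or Cl⁻ permeability narrows the calculated spread of voltages, so each fluorescence increase is credited with too few millivolts. You can lose a third to a half of the response while the curve and resting potential both look fine.

To check, multiply your slope of ln(F/F0) against voltage by 25.4 mV. This gives the magnitude of the dye's apparent charge, z, which ought to be about −0.7. A magnitude of 1 or more points to compression.

Then refit using Nernst:

1. Use runs where K⁺ replaced Na⁺ without any dilution of dye or quencher.
2. Extract background-corrected values for F0, at 4.5 mM, and F, about half a minute into each step.
3. Fit ln(F/F0) against ln(K/4.5) from 12 mM upward, since only points above 10 mM belong in this fit. Give each preparation its own slope and intercept, and watch for bending.
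4. Take the slope as |z|. If it is around 0.6–0.7, recalculate the capsaicin response as ΔV = (25.4 mV/|z|) × ln(F/F0).

This can get you within about 10% of a clamp calibration, provided K⁺ dominates the potential. HEK cultures differ on that point, so take a slope well below 0.6 seriously. Your steps may have moved the voltage less than Nernst says, and the new answer could be double the truth or more. Confirm such a calibration electrically before publishing it.

Anyone with a compressed calibration and no raw traces can approximate the repair by multiplying the old millivolts by the old |z|/0.7.

Bear in mind that little direct evidence underlies the 0.7 figure. Measuring fluorescence during perforated-patch voltage clamp is the best way to confirm it on your setup.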